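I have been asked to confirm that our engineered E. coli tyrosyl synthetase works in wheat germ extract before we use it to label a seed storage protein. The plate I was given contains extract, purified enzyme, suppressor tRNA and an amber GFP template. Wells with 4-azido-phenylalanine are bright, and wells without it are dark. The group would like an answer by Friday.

Would those wells glow if our enzyme were dead? They might. In tobacco BY-2 lysate, this analogue supports suppression without added synthetase, apparently because plant enzymes load it onto the tRNA. That evidence is thin and may not extend to wheat, so I need to check our extract.

I will run replicate complete reactions beside reactions missing only the synthetase, keeping both analogue and tRNA. I can credit our enzyme only if the complete wells are reproducibly brighter. If they match, its activity remains unproven, however dark the wells without analogue are.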